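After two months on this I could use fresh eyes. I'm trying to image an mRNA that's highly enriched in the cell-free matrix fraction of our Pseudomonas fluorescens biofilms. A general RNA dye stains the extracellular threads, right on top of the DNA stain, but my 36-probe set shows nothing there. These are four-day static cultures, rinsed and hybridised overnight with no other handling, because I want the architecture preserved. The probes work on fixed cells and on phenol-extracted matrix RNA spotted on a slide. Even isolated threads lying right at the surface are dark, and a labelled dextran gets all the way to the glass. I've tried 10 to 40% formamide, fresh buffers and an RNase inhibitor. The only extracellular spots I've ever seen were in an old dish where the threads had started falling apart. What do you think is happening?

My best bet is that DNA in the threads hides your probe sites, probably by pairing with the RNA. That would explain why extraction and thread decay both reveal it. This happens in P. aeruginosa, but needs testing in your species.

Compare these treatments in parallel dishes, starting with the first:

- Partly digest unfixed biofilms with RNase-free DNase I (0, 0.02, 0.05 and 0.1 mg/mL, 30 minutes, 37°C), rinse and hybridise. Too much destroys the threads, so use the lowest dose giving clear signal, with the undigested dish as your architecture reference.
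- Lightly fix, denature in 70% formamide with 2× SSC at 75°C for five minutes, then hybridise immediately. Signal implicates pairing or folding.
- Try mild proteinase K, in case protein is the mask.

Include identically treated RNase and sense-probe controls, because unmasking can also expose the gene in extracellular DNA. DNA-bound RNA can resist RNase A, while RNase H may dissolve the threads, so check the DNA stain. Thin polyacrylamide embedding should help preserve the architecture. If everything stays dark, compare isolated threads with the remaining matrix by RT-qPCR, since they may carry other RNAs.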